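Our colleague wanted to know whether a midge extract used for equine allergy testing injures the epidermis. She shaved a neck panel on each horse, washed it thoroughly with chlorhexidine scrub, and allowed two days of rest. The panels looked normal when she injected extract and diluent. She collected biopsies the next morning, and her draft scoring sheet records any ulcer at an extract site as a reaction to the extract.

Count ulcers against the extract only when they exceed those in identically prepared control skin. Shaving and scrubbing can leave horses with microscopic ulcers and dermatitis three days later, however normal the surface appears, so expect lesions at diluent sites too. Score the sites blind and compare them within each horse. If both are similarly ulcerated, leave the question open, because preparation injury may hide an extract effect. In a repeat, include uninjected prepared skin and untouched skin, clip gently, and shave just before biopsy. That change is unproven, so check it with pilot biopsies.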